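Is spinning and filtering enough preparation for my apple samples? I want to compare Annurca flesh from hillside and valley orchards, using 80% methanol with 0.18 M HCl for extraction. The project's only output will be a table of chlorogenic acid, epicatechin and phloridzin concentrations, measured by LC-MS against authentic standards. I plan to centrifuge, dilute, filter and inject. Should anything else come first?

Your preparation is fine, with normal LC-MS quality controls.

This extract needs more attention when someone tests it on an enzyme and credits the inhibition to polyphenols. It retains thaumatin-like protein, and the fraction with that protein inhibits monoamine oxidase A at low micromolar concentrations. That kind of claim needs a gel, protein separation, and assays of one batch before and after removal. You are only measuring named compounds against standards, so you have no activity to assign to the wrong component.

Here is how I would run it.

1. Sample several trees per orchard and extract them independently. Record flesh mass and final extract volume, and keep extraction times equal.

2. Keep the extracts cold and dark, and analyse them promptly to limit degradation.

3. Centrifuge, dilute into your starting mobile phase, and pass through a 0.2 µm filter that does not retain your analytes. Use the same internal standard concentration in samples and calibrants.

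4. Build a calibration curve for each compound that brackets the diluted samples. Confirm each peak by retention time and characteristic ions, taking care to resolve epicatechin from catechin, which has the same mass.

5. Spike some flesh before extraction and some extract afterwards. Comparing the two gives recovery, while comparing the later spike with a standard in solvent reveals ion suppression. Subtract the native signal in each case, and use standard addition if matrix effects are substantial.

6. Randomise the injection order, with blanks and a pooled sample at intervals to catch contamination and drift.

7. Calculate content as measured concentration multiplied by dilution factor and extract volume, divided by flesh mass. State whether that mass is fresh or dry.

You can leave out the protein gel and the gel-filtration column. Centrifuge, dilute, filter and inject as planned, and compare the orchards on those concentrations.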